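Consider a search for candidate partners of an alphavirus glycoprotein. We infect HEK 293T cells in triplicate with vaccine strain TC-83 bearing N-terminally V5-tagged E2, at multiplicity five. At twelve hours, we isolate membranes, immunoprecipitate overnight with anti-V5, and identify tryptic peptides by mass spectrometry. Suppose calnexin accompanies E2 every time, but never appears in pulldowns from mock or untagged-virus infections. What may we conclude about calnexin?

The obvious reading is that calnexin associates with E2. Its absence from the untagged-virus pulldowns is particularly useful, since it argues against infection simply making calnexin stick to the antibody or beads.

We might wonder whether the tag disturbs E2 enough to make the infection unrepresentative. To overturn our reading, though, it would have to create an association that normal E2 lacks. A modest loss of fitness would mostly change how much E2 we recover, and at multiplicity five nearly every cell is infected at the outset, so we depend little on spread. The N-terminus of E2 is also exposed and generally tolerates short insertions. Moreover, E2 is made as an N-glycosylated precursor that folds in the endoplasmic reticulum, exactly the kind of protein calnexin binds, so we need no tag-induced defect to explain their meeting.

The first reading therefore holds. We conclude that calnexin reproducibly and specifically co-purifies with E2 and is a sound candidate partner, directly or within a complex, most plausibly as a folding chaperone.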